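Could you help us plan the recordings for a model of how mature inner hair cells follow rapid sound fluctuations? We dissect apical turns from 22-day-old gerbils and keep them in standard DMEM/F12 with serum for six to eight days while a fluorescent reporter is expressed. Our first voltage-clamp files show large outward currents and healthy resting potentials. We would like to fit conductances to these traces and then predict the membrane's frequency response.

Change the medium before fitting anything, or your model will probably respond too slowly. These cells stay recordable for eight days or more, but millimolar calcium suppresses the resting transducer current that keeps them mature. Fast BK current vanishes by about day 5, and the immature inward rectifier returns, reaching roughly 100 pA by day 8. Buffer free calcium to about 40 µM with roughly 2.2 mM HEDTA, verifying the concentration. Protection may be partial and the evidence is limited, so check the current at 0.7–1 ms, near −25 mV, against acute cells, and take your mature parameters from those.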